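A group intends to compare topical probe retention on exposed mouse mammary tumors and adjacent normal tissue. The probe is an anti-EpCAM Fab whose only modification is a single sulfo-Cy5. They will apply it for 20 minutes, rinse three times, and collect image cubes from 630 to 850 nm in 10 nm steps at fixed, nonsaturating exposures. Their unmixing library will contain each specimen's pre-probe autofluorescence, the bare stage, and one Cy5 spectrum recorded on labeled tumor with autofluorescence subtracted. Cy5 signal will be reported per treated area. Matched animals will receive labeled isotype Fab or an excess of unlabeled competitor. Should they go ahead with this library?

The Cy5 reference comes from tumor but will also be fitted to normal tissue. If the dye's spectrum differed between them, unmixing could assign some normal-tissue signal to autofluorescence and exaggerate tumor contrast. The isotype and competition animals could look convincing despite that error, because they test binding specificity.

There is little in this probe to produce such a difference, however. Sulfo-Cy5 is water soluble and largely insensitive to pH across the relevant range, including that of endosomes if some Fab is internalized. One dye per Fab excludes the dye stacking that distorts spectra within heavily labeled antibodies. There is also no quencher, energy-transfer partner or activatable group whose processing could generate a second spectrum in one tissue. Binding should mainly change how much dye remains, which is what they want to measure.

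The tissue itself could reshape the emission, but topical application for twenty minutes keeps the probe near the surface, and hemoglobin absorbs relatively weakly at these wavelengths. The short light path leaves little opportunity for differential distortion. Recording the reference on tissue already captures the instrument response in a realistic setting, while subtracting autofluorescence keeps tumor background from being built into the dye component. Each specimen's own pre-probe measurement covers differences in native fluorescence, and the stage has its own entry.

Fixed, nonsaturating exposures exclude clipped peaks and keep intensities comparable, and reporting per treated area prevents a larger patch from appearing to retain more simply through size. Nonspecific sticking remains possible, but the matched animals address it directly. The library covers the signals this preparation should produce, and they should go ahead with it as planned.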